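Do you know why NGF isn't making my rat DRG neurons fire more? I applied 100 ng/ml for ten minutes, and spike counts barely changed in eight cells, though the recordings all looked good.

My first suspicion is that many of your cells lack the receptor. Your dose and timing are reasonable, but only about 40% of adult rat DRG neurons express TrkA, so eight unselected cells could include few responders. Look at them individually, then consider these causes in order:

1. You may be sampling the wrong population. Target small, IB4-negative neurons using live fluorescent IB4, and check capsaicin sensitivity at the end.
2. NGF in the culture medium may have sensitised them already. Leave it out, since adult neurons survive without it, and record within about 24 hours.
3. Spike counts may be hiding a change, especially in cells that fire once whatever you inject. Measure rheobase too, and use a one-second ramp set to give two or three spikes at baseline.
4. Whole-cell dialysis may be blunting signalling. Include 2 to 4 mM MgATP and 0.3 mM GTP, or use perforated patch, ideally near 32 °C.
5. NGF may be sticking to the tubing or have lost activity. Use a fresh aliquot with 0.1% BSA, including BSA in the control.

The quickest check is to finish with 1 µM PGE2. If that increases firing, your assay works, and the problem is the NGF or cell selection. Use a fresh coverslip for each cell.

If acute effects remain small, compare sister cultures after 24 hours with or without NGF, or test potentiation of capsaicin responses, which is usually a more dependable acute readout.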